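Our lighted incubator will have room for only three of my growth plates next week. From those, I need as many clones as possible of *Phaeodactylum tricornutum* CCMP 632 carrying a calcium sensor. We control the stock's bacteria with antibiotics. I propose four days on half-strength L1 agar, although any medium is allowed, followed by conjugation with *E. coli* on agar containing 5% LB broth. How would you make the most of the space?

Put 5% LB into those three growth plates too, keeping the half-strength L1 and using 1% agar. With CCMP 632 under antibiotic maintenance, those four days on LB raise both the harvest and the colonies per mated cell more than twofold. Waiting until mating to supply it misses both benefits. Grow at 18°C under a 14-hour day, then bring the harvest to 5 × 10⁸ cells/mL. Use 200 µL per mating on your LB-containing plates, and prepare enough donor to use the extra diatoms.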